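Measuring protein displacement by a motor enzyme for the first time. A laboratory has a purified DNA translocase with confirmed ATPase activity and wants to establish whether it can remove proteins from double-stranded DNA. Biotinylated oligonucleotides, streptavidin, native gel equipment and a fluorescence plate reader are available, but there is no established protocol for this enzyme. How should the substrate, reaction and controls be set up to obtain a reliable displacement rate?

Use a streptavidin displacement gel shift. Make a fluorescently labelled 60 to 80 bp duplex with one internal biotin, adding a tail if loading requires it. Attach the biotin through a PEG4 spacer, because streptavidin can fall off standard biotin-dT in duplex DNA, mimicking displacement. Prebind 10 nM DNA with 200 nM streptavidin, aiming for over 95% shifted.

Add 100 nM enzyme in its ATPase buffer. Start with 2 mM ATP, keeping magnesium in excess, plus 20 µM free biotin to prevent rebinding. Sample from 0.5 to 30 minutes into EDTA and 0.2% SDS, and run unheated on 6% native polyacrylamide.

Run a no-enzyme time course on the duplex with free biotin first, and switch to traptavidin if loss is substantial. Include no-enzyme, no-ATP and streptavidin-free lanes, plus an ATPase-dead mutant if available. Fit the fraction released to an exponential in triplicate and subtract the no-enzyme rate, raising enzyme until the rate plateaus so binding isn't limiting.

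If nothing moves, try weaker-binding desthiobiotin or a site-specific DNA-binding protein, since streptavidin resists many genuine motors.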